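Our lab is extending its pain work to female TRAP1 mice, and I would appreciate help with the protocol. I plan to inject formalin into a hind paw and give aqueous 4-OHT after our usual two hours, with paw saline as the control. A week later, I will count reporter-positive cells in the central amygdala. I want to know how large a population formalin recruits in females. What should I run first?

Start with a pilot comparing saline and formalin at two and five hours against 4-OHT alone, using a few females per group. In males of this line, paw saline adds labeling at two hours, whereas at five it is near baseline and formalin stays high. Your usual timing could therefore tag cells that respond to any injection.

Keep two hours if saline already matches baseline and formalin exceeds it. If only five hours meets both conditions, switch to five. If saline remains high at both, review your injection procedure or try a longer delay.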